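Bead tracking is supposed to tell you how fast a molecular motor spins. From today's reading, keeping only beads that draw clear circles throws away many real rotors with smudged tracks, and can favour slow ones. The kinetic curves still fit nicely. My general takeaway is that demanding a textbook appearance skews a sample without leaving any obvious symptom.

Now for my own job.

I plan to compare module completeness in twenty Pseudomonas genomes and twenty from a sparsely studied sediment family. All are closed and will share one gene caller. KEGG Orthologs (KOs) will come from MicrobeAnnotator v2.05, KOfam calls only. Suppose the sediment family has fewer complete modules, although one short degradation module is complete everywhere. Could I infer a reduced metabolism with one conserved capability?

I too would be selecting on resemblance to an ideal, which penalises whatever is least familiar. Clearing the bit score threshold is my clear circle, and divergent sediment proteins are my smudges. Some of the "reduction" could be failed recognition.

The beads don't predict the other problem. Profiles built from very few sequences have no threshold, and this MicrobeAnnotator version takes any match to them, however poor. One such KO could complete that short module everywhere.

Before believing either claim, I'll list the thresholdless KOs from the release metadata and strip them out. A hit goes back only if it scores as well as the weakest sequence used to build its profile. For proteins still unnamed, I'll gather raw hits reaching half their thresholds with e-values of 1e-5 or less, accept a KO only where they all point to it, and recompute completeness for both groups.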